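When imaging RNA with Pepper and a tDeg-tagged reporter, it is unsafe to assume that the degron keeps unbound protein dark at any expression level. In transiently transfected HEK293T cells, the EFS promoter makes the reporter bright even without Pepper, leaving only about twofold activation.

Use UbC instead, which gives a nearly dark background and roughly tenfold activation. The weaker miniCMV promoter is also nearly dark, but gives less contrast.

1. Replace miniCMV in the reporter plasmid (Addgene #129402) with UbC using MluI/HindIII. For genomic targets such as telomeres, add an N-terminal nuclear localization signal.
2. Seed cells 24 h ahead, in 24-well plates for cytometry or at 1 × 10^5 per 14 mm coverslip for imaging.
3. Transfect the reporter with and without circular Pepper (Addgene #129405) in triplicate, using 500 ng per plasmid and 1.5 µL Lipofectamine 3000 in Opti-MEM.
4. Change the medium after 5 h and incubate for another 24 h.
5. Trypsinize, wash, resuspend in cold PBS and read the FITC channel (525/40).
6. Divide mean fluorescence with Pepper by that without, and image the coverslips to see the background.

For more signal, use a tandem split-GFP reporter and co-express GFP1-10. Under miniCMV with circular Pepper, this roughly triples contrast while keeping background negligible. For genomic targets, use it with UbC and the nuclear localization signal.

The tDeg tag sends unbound protein to the proteasome, and EFS produces considerably more reporter mRNA than UbC or miniCMV. One possible explanation for the background is that synthesis overwhelms degradation. Alternatively, a constant surviving fraction may become visible at high expression while limited Pepper caps the activated signal, in which case more Pepper could restore some contrast. Switching to UbC helps either way.

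For a different system or persistent background, compare your construct and a UbC version by flow cytometry at 24 h, with and without Pepper, alongside untransfected cells. Keep yours if it is dark without Pepper and activates well, and switch if only yours glows; if both glow, verify the degron sequence and test degradation using an untagged reporter and the proteasome inhibitor MG132.

The promoter ranking applies to (mNeonGreen)4-tDeg with circular Pepper in HEK293T cells about a day after transfection. EFS is untested at lower doses, after stable integration, in other cells, with single fluorescent proteins and in CRISPR locus imaging, so assume neither success nor failure there. Where EFS is unavoidable, run the check, then try less reporter DNA first.

By default, drive tDeg reporters from UbC for transient HEK293T work and include a no-Pepper control.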